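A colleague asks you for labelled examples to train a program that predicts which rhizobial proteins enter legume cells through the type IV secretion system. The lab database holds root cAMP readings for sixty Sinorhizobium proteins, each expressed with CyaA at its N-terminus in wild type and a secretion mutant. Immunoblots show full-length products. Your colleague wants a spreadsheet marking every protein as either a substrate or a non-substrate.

A spreadsheet exported today could label real substrates as non-substrates, teaching the program which proteins tolerate our tag. Type IV signals are usually C-terminal, yet some proteins travel efficiently only with CyaA at that end.

1. Keep the controlled positives, since one working orientation is sufficient.
2. Mark every negative "inconclusive" and withhold it from training. A strong band shows that a fusion was made, but cannot show that it is deliverable.
3. Build candidate–CyaA for all of these, because repeating the original construct repeats its bias. This step matters most. Remove the candidate's stop codon and retain the promoter and backbone.
4. Check expression, then assay wild type and mutant beside uninoculated, CyaA-only and known-substrate controls. These establish background and secretion dependence.
5. Label a protein positive if either fusion reproducibly exceeds background and drops clearly in the mutant. Averaging orientations could bury that signal.
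6. Label expressed double negatives "translocation not detected" if controls worked, listing orientations and sampling times.

Evidence on how often tagging hides substrates is thin, so count how many of your labels change.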